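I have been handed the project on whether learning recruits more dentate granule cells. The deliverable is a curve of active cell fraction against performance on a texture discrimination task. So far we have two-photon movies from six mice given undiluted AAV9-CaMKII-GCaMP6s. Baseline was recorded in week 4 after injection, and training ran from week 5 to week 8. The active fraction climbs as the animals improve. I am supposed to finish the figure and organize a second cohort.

Before I call this recruitment, I need to rule out the sensor. A heavy viral load of GCaMP6s can make granule cells hyperexcitable and provoke generalized seizures, typically six to eight weeks after injection. That overlaps our training, so I could get this curve with no learning at all. Comparing each mouse with its own baseline would not separate the two.

1. My most important decision is to move the second cohort to GCaMP6f, which very rarely provokes seizures under similar delivery. I accept that I will count fewer small transients.
2. I will first test dilutions, with the imaging implant, for as long as the real experiment lasts, and pick the lowest workable dose. If 6s proves indispensable, a roughly fiftyfold dilution should greatly reduce the risk, but I must find out whether it is bright enough. I cannot count on a promoter swap.
3. Pilot mice and GFP controls will get EEG, EMG and video for 24–48 hours each week. I will compute 19–23 Hz power in 5-second windows at 2-second steps, flag excursions beyond 2–3 standard deviations, and view each one. Checking only at the start and end could miss a phase that subsides by itself.
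4. I will search the existing movies for enormous population events with a gradual build-up, a sharp rise, a long plateau and a decline. Finding none will not clear these mice, because the sessions were short.
5. I will list affected animals and plot them apart from the rest.
6. I will add untrained mice with the same virus and dose, imaged on the same days after injection. Only an increase beyond theirs can support a learning effect.

The evidence behind this concern is slim, its consequences for learning are untested, and 6f is not guaranteed safe. Until my own controls are in, the present curve stays provisional.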